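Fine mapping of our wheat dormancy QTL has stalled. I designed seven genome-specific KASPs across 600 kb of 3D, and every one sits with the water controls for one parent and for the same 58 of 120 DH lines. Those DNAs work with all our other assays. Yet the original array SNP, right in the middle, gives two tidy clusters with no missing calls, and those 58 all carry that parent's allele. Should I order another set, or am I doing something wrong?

Don't order another set yet. That parent most likely has a deletion spanning your seven assays, or an introgressed segment too divergent for the primers. Failure in the same 58 of 120 lines is a null allele segregating 1:1.

The array can still look tidy because its probe probably also binds 3A or 3B. Lines lacking the 3D copy then form a cluster from the homoeologous signal alone, whereas your genome-specific KASPs have nothing to amplify. Check the raw intensities, as lower total signal in those 58 would support this. Also order the unfiltered array markers by position, since discarded neighbours that fail in the same lines can outline the block.

To distinguish the causes, sequence both parents at about 5x and plot uniquely mapped depth along 3D and its homoeologues. A deletion gives a nearly empty block, while an introgression usually leaves patchy coverage with many SNPs in genes. Doubled depth over the matching part of 3A or 3B would suggest that a duplicate has replaced the 3D segment. A cheaper first check is to amplify a few genes with conserved primers and sequence the products for a D-like copy. Expect a band from both parents, with only A and B bases at the diagnostic positions if D is lost.

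Either cause could explain the stall, since crossovers would be absent or rare within the segment, and more lines are unlikely to help. Score your existing KASPs as presence or absence, and put codominant markers just outside the boundaries. If dormancy still tracks the block, treat its genes as candidates, compare wheat pangenome assemblies for gene content, and test the best with TILLING mutants or editing. A missing gene could itself be your QTL.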